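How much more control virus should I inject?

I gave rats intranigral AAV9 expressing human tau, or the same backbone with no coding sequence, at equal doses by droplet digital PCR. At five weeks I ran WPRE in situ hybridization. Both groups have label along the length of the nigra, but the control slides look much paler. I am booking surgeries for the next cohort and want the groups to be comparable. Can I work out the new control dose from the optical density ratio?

No, keep your dose. Pale slides are expected from a vector with no open reading frame. Its RNA tends to stay in dots, probably through nuclear retention or faster decay, while a coding message floods the cell body. Even a larger control dose can look fainter than a vector that is killing neurons, and the extra virus may cause gliosis.

Your most useful observation is that label runs the length of the nigra, so quantify that. Choose a threshold that picks up single dots in pilot sections while leaving uninjected tissue blank. Draw around the region containing labeled cells through the series, then report the fraction of the nigra inside that boundary. Don't count positive pixels or apply a common intensity cutoff, because both penalize dotted cells.

To show equal delivery quantitatively, add animals for vector DNA measurement before tau causes degeneration.

The support for all this is narrow, so there is no correction factor, and these checks are reasoned rather than validated. Look for dots versus filled cells yourself, at high power with counterstained nuclei.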